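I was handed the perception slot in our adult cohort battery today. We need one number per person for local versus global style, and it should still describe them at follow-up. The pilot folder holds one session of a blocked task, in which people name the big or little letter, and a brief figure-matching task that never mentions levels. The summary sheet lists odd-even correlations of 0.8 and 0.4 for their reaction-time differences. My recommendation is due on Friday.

My first impulse is to take the letters and knock a little off both figures for the passage of time. But that assumes both biases last equally well. Retest is roughly stability × √(reliability₁ × reliability₂), with each reliability equal to 2h/(1+h) for split-half h. Stability, the correlation of error-free scores between days, is nowhere in this folder.

So the design has to guide me. When people are told which level to report, I should expect retest of only 0.3-0.4, probably because the day's state colors both halves of the session. A longer task won't cure that. Undirected matching can retest around 0.6-0.7, even as a reaction-time difference. My sheet may well have the order backward.

Doesn't 0.4 rule that out? It corrects to just 0.57. But with a handful of trials per median and a pilot-sized sample, the true reliability could be well above that. I can't use it as a cap.

I'll recommend matching and proceed like this.

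1. I'll interleave about 32 free-choice trials with 32 single-match trials.
2. I'll score preference by averaging global choices as +1 and local choices as −1. For single matches, I'll subtract median correct global time from local time. I'll skip accuracy differences and free-choice times, which retest poorly at this length.
3. I'll keep the letters for comparison and inspect every level-by-congruence cell. Accuracy below 0.6 may mean someone answered the wrong level.
4. I'll run two sessions a week apart, bootstrap participants for split-half and retest correlations, and solve for stability. High split-half with low retest points to states. Retest at or above a low split-half calls for more trials.
5. I'll check convergence in the first session. Matching time bias should track preference but may barely relate to letter bias, so I can't swap the tasks later.

The evidence on matching times is narrow, and nobody knows why the tasks differ. That second session stays in the budget.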